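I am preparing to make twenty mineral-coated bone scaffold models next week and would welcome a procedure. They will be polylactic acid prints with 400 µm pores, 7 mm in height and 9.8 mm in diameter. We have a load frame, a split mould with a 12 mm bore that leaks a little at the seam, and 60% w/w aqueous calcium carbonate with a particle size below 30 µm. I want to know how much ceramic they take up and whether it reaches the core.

The setting to get right is crosshead speed. At the 1–5 mm/min commonly used for compression tests, these prints come out poorly coated, however faithfully the frame reaches its force. Bench experience puts the end of the improvement at about 100 mm/min, so anywhere from 100 to 200 will serve.

Begin by loading a surplus print until it yields, and pick a lower force so that the real ones keep their shape. Nominal pressure is that force divided by the bore area, which makes 1200 N roughly 10 MPa in your mould. Rehearse the fast stroke on another surplus print. Reducing the stop trigger is the first thing to try for any overshoot.

Record each print's dry weight, put it in the mould with 1 mL of slurry, and press to the chosen force without pausing. The packing can still be damp at the end, as partial dewatering is sufficient.

Lift the print out with its jacket of powder intact, since this supports it in the oven. Give it 45 minutes at 155 °C, just over the melting peak. Do not let that stretch to an hour, which reduces the pores to less than 300 µm. Let it cool, clean it for 30 minutes in water in an ultrasonic bath, and dry it.

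Reweigh it and divide the increase by the finished weight. You should get around 6–8%. Cut one through the middle, where you can expect to find particles, with about 60% of the surface covered and pores of about 350 µm. Halving the loss in pore width suggests a layer of 10–30 µm, but that assumes the narrowing is all ceramic, and polymer flow could account for some of it.

Set the frame to 160 mm/min for all twenty, and use the weights and the section to answer your two questions.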